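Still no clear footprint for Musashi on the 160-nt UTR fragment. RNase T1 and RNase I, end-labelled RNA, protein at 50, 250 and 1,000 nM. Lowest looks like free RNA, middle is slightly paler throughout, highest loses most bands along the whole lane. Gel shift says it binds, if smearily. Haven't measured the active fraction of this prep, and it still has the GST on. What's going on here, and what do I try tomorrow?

My best bet is that you're going from too little binding straight to nonspecific coating of the RNA. Musashi recognizes short UAG-containing motifs and can occupy weaker sites at high concentration, and GST dimerization encourages that. It would also explain the smeary shift.

Look first at the full-length band in your existing 1,000 nM lane:

- If it is stronger than in free RNA, the protein is coating the RNA or otherwise suppressing digestion. Competitor and a finer titration should help.
- If the whole lane is weak or counts are in the well, suspect aggregation or poor recovery. Spin the protein before use, and treat with proteinase K and phenol before loading.
- If it has gone and short fragments have accumulated, the prep probably carries RNase and needs another purification step, such as heparin or gel filtration.

Tomorrow, try 0, 100, 200, 350, 500 and 750 nM protein with trace RNA, in 100 to 150 mM KCl, at both 10 and 100 µg/mL tRNA. Use T1 alone, since it reports directly on the G in each UAG. Retitrate the enzyme first at each tRNA level, because tRNA is also a substrate, aiming to leave 70 to 80% uncut. Include the highest protein concentration without nuclease, a denaturing T1 ladder and an alkaline ladder, plus GST alone if you have it. Run a little of each binding reaction on a native gel, and load equal counts on the sequencing gel.

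A real footprint is a few Gs fading while others in the same lane hold steady, so quantify their ratios rather than judging by eye.

If everything still fades together, cleave off the GST, gel filter, and measure the active fraction by titrating against a short cognate RNA held well above its Kd. Low activity alone would shift the titration, but wouldn't explain losing the whole lane. After that, compare a 50 to 70 nt fragment around the best motifs with its UAG mutant.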